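A neurobiologist naturally assumes that beads coated with an astrocyte antibody deliver astrocytes. From juvenile mouse forebrain, they also deliver many cells of the myelin-forming lineage, probably because some carry the target antigen. Purity is overestimated unless a second marker is examined.

Bacterial typing has a similar weakness. The PCR pattern for Listeria serotype 1/2b also comes from certain strains with different surface antigens, whose marker genes have been lost or acquired. The mechanisms are unrelated, but in both cases the test admits more than its intended target, and cannot itself reveal this.

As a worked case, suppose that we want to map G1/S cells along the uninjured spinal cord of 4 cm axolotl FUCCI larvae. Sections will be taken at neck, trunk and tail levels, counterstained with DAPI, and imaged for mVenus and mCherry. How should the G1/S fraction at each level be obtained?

The ready-made test is possession of both colours, and the equivalents of the stray cells and strains are nuclei at G2/M. Axolotl FUCCI can be double-positive then too, so a region rich in cells nearing division could be mapped as rich in G1/S. Because laboratories' results conflict, measure the mixture at each level.

The independent marker is EdU, given until fixation for longer than G2 plus M, about nine hours here. Adjust the duration until mitoses are labelled while mVenus-only nuclei are essentially not. After excluding condensed mitoses, treat labelled double positives as G2/M and unlabelled ones as G1/S. The G1/S fraction is the double-positive fraction multiplied by its unlabelled share. If these were 6% and one half, the answer would be 3%.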